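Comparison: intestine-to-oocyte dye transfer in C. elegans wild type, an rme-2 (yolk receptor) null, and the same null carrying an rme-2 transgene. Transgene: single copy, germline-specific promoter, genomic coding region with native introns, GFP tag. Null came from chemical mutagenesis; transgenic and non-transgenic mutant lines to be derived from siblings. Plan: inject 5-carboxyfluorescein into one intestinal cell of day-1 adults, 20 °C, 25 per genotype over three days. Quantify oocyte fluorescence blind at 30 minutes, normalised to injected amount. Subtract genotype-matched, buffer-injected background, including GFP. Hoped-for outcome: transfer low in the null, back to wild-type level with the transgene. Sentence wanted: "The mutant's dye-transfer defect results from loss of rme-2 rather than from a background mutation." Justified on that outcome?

Your sentence needs the transgene to restore transfer by supplying RME-2, and the restored signal to be real dye in oocytes.

Chemical mutagenesis leaves other lesions, including linked ones that survive outcrossing. However, those tightly linked to rme-2 should be present in both mutant lines, and adding back rme-2 would not repair them. Deriving the lines from siblings also avoids comparing separately maintained stocks. Siblings can still differ at segregating sites, but for that to mislead you, losing the yolk receptor would have to be harmless to transfer while a second mutation both caused the whole defect and happened to sort opposite the transgene. That is a remote coincidence beside the direct explanation.

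Could the construct compensate for some other defect? A single copy makes suppression through gross overexpression unlikely, and germline expression places the receptor in the tissue that takes up yolk. Silencing, or a tag that impairs the protein, would cause rescue to fail, so neither explains the outcome you describe.

The GFP is a more direct concern, since it overlaps with fluorescein and sits in the very cells you measure. It could mimic rescue, but your genotype-matched, buffer-injected background subtracts it, along with any differences in autofluorescence. Normalising to injected amount handles unequal loading, while blind scoring across three days guards against observer bias and a single odd session.

Finally, the null's abnormal oocytes or ovulation might reduce transfer indirectly. That would matter if you claimed that RME-2 itself carries the dye, but such effects would still result from losing rme-2, which is all your sentence says.

Go ahead as planned. If transfer is clearly low in the null and returns to the wild-type level with the transgene, the sentence is justified as written.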